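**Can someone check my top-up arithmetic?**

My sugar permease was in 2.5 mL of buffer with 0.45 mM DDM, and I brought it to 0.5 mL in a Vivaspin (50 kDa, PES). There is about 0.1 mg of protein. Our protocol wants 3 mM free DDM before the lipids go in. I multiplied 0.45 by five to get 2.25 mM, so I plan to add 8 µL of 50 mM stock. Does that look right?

**Best answer**

You probably need about 27 µL. Multiplying by five assumes that all the DDM stayed behind. Although its roughly 70 kDa micelles exceed the cutoff, dilute DDM goes through that particular concentrator with almost no buildup.

Work from free DDM = initial × [1 + cf × (n − 1)], with n as the fold concentration and cf as an empirical retention factor. Your cf is about zero, leaving 0.45 mM, or 0.225 µmol. Then:

stock volume = (target × sample volume − amount present) / (stock − target) = (1.5 − 0.225) / 47 = 0.027 mL.

Your 8 µL would only reach about 1.2 mM. Bound DDM remains with the permease, but count it only when a target refers to total detergent.

Don't carry that zero over to other setups. With 50 kDa cellulose or 30 kDa PES, expect a cf nearer 0.6, and a different starting concentration can shift it too.

The evidence for these factors is modest. Repeat your spin without protein and assay what went in, what stayed and what passed. If possible, assay the permease sample as well.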